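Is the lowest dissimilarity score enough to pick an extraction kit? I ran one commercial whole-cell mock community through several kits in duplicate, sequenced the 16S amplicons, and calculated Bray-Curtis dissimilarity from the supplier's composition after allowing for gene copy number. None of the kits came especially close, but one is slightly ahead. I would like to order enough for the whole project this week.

Not yet, because your scores mix kit error with any quirk of that particular product. ATCC's 20-strain cell mix, for instance, can yield around a third *Bacillus* against a nominal 6%, even with good methods.

Put your mock and a whole-cell mock from another supplier through every kit in duplicate, then inspect observed-to-expected ratios for each genus. Within threefold is a rough target. When every kit recovers one product but severely distorts the other in the same way, disclose that distortion and score only the recovered product. If both fail everywhere, check your shared steps.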